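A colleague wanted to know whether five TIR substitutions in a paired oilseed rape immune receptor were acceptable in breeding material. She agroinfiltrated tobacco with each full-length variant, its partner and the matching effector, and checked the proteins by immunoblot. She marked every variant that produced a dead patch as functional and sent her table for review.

The functional calls are premature, because overexpressed receptor pairs can conceal TIR defects. She should find a wild-type TIR fragment that reliably kills tobacco tissue, introduce each substitution, and express these fragments without partner or effector. Reproducibly reduced death in either format, with normal protein levels, means impairment, even if the complete receptor passed. Without an autoactive fragment, this test does not apply. The approach rests on limited experience with RPS4, so she should include a known neutral variant and check disagreements in rapeseed plants before discarding lines.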